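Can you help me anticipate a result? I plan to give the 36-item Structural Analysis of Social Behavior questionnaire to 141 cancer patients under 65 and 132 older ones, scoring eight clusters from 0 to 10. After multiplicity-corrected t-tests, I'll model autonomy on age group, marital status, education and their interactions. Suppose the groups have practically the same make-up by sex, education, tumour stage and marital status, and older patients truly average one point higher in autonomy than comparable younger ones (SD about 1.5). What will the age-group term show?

Sex and tumour stage are absent from your model, which raises the question of confounding. To bias the age comparison, though, they would have to differ between the age groups, and yours are practically matched on both. Even a ten-percentage-point imbalance in a factor worth a full autonomy point would shift the estimate by only 0.1. Omitting them costs a little precision at most.

The age-group term should therefore show older patients scoring about one point higher. The standard error is roughly 1.5 × √(1/141 + 1/132), or 0.18, giving a 95% confidence interval of about 0.64 to 1.36 if the estimate lands on the true value. That corresponds to t near 5.5, p well below 0.001 and a standardised difference of about 0.67. The initial t-test should also comfortably survive correction for eight clusters.

With interactions included, report the age contrast averaged over your sample's marital and education categories, so that it describes the whole group. It should closely match the unadjusted difference.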